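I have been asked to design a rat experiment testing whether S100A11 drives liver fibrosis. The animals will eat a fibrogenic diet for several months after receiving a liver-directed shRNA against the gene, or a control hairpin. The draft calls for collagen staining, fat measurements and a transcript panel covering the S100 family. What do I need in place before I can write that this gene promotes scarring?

I need to know whether the treated livers keep their S100A10 protein. In male mice with Pten-deficient liver, a month of S100A11 shRNA partly depletes it, probably at a step after transcription. The mRNA stays level, and a few days of silencing in culture leave the protein untouched. Rats on a diet are a different system, so I should look for the same loss before spending animals on it. The transcript panel cannot do that for me.

Silencing S100A10 reduces diet-induced fibrosis in mice, which is exactly the result I would be crediting to S100A11. Some of my benefit might be borrowed. It also raises tumor number in fatty liver, so any nodules get both counted and sized.

I will take seven or eight livers from each arm at one month and again at the finish. The late set matters because silencing can slip to around half by week ten. For each liver I will measure both mRNAs and blot both proteins, running 10 µg on a 15% gel with antibodies that discriminate between rat S100A10 and S100A11.

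Normal S100A10 at both times, alongside good knockdown, would remove my suspicion, and the two original arms would do. A weaker band would send me to another S100A11 hairpin. If that one matched the knockdown and left S100A10 alone, I would suspect an off-target action of the first and switch.

If both hairpins lowered it, I would add rats with only S100A10 silenced, plus rats with S100A10 put back during S100A11 knockdown. Undiminished protection after putting it back would persuade me that S100A11 loss is enough. The S100A10-only rats would also show which way liver fat moves here, since it goes down in some labs and up in others.

I am adding the blots and the early collection now, and requesting further arms only after a confirmed loss.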